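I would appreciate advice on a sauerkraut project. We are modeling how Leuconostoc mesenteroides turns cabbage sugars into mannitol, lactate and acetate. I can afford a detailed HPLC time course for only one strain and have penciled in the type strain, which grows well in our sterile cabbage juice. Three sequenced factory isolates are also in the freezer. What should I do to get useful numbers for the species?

Spend a few HPLC runs qualifying the strain before you commit to the time course. A type strain is a reference for naming, and it can grow well while missing a product common in its species. Gardnerella vaginalis illustrates the risk. Its type strain, ATCC 14018, has a prematurely terminated pyruvate formate-lyase gene and makes no detectable formate, whereas UPII 315-A secretes formate that another anaerobe can use. A comparable loss would erase a whole branch of your model.

Start by listing the relevant enzymes, including mannitol dehydrogenase, lactate dehydrogenase, phosphoketolase and acetate kinase. Align their genes from all four candidates with other genomes of the species, checking for early stops, frameshifts and missing ends. An annotation alone is insufficient.

Next, grow the promising candidates in triplicate in your juice and measure all three products at one late time point, subtracting uninoculated juice. Select a correctly identified strain with intact genes and demonstrated output. If the type strain qualifies equally well, keep it. Label the resulting yields as strain-specific until you have measured others.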